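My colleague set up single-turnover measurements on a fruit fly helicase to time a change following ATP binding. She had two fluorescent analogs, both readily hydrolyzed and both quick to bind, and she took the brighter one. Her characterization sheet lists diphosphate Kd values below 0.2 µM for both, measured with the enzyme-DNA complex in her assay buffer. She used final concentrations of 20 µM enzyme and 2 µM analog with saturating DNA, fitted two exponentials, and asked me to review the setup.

Her choice is sound. Picking by brightness causes trouble when the labeled diphosphate binds too weakly to stay on the enzyme at the working concentration. Its departure then lowers the fluorescence and may cancel the rise from a preceding conformational change.

Her sheet rules that out. The bound fraction of product is about [E]/([E] + Kd), which is at least 20/20.2, or 99%, for either label. Practically no signal is lost through release, so she was right to prefer the one that gives cleaner traces. Her tenfold enzyme excess is also adequate for the exponential analysis.

She should keep the analog and the fit, with no added term for product loss. The remaining work is routine: inspect the residuals, vary the enzyme concentration, and see whether the fast rate climbs while the slow rate levels off. She can report the slow rate as a step after binding of this analog. Placing it before cleavage would be a further claim, for which she would need the similarly labeled ATPγS.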